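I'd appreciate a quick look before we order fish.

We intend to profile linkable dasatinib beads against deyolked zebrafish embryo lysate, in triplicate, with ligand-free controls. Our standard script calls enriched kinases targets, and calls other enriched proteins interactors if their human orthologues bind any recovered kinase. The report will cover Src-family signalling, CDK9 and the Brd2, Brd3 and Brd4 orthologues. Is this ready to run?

The bench work is ready, but the script decides who can be a target by protein family. Compounds respond to the shape and chemistry of a cavity, and a suitable one can occur in a protein of quite another class. Whenever that protein also has a known partner in the sample, the wrong explanation looks complete.

Here, any recovered CDK9 would make Brd4 an "interactor", and you could undercount targets. Kinase ligands of varied chemistry enrich BRD2, BRD3 and BRD4 as a set. VI16743 does, and linkable dasatinib does so more weakly, probably by occupying their bromodomains. For the fish proteins, this is only a suspicion.

Exempt that family from the automatic rule and inspect its members together. If they are jointly enriched, even modestly, report them as putative direct binders, whatever kinases accompany them and whether or not you can see an acetyl-lysine mimic in the drug. Reserve lysate for separate titrations of free ligand, a BET bromodomain inhibitor and MgATP. Direct binding should show as displacement by the BET inhibitor, with retention under MgATP. Confirm that the MgATP really removes the suspected partner kinase.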